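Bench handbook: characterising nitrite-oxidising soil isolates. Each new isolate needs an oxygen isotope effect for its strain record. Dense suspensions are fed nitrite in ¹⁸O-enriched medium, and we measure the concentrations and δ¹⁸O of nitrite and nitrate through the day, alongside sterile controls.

1. Check whether nitrite takes up label much faster with cells. Rapid exchange with water, imperfectly modelled, can bias isotope effects despite good fits.
2. If so, split each batch across triplicate unlabelled, +25, +55 and +110‰ waters. Intermediate levels separate trends from scatter.
3. Fit bottles individually, because joint fitting conceals the bias.
4. Plot every estimate against water δ¹⁸O, including the combined nitrate effect, ⅔εoxidation + ⅓εwater. True effects ignore the label.
5. Pool only if all plots are flat. Otherwise, record the drift as model uncertainty.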